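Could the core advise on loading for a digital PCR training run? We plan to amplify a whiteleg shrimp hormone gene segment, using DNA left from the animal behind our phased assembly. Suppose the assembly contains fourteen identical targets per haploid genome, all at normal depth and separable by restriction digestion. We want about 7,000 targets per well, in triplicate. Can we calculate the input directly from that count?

So many identical copies do raise the question of what was repeated. A gene can become numerous merely by riding within something larger, and in this shrimp an integrated DNA virus carries hormone-like genes that look convincingly like the host's. Anyone counting host paralogs would need to identify the surrounding unit and compare its copy number with the gene's.

That error, however, requires a claim about whose genes they are, and your calculation makes none. Some of your targets may well be viral, but integrated copies are real DNA and amplify like any others. Since the template comes from the sequenced animal, differences between individuals don't enter either.

Use fourteen. Digest as usual and load 500 haploid genome equivalents per well, or 1,500 for the triplicate, plus your normal pipetting allowance.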